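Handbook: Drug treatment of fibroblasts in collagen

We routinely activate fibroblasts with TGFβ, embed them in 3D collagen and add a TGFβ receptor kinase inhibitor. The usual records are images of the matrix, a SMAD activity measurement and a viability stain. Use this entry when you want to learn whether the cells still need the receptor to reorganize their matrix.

1. Titrate against remodeling itself, in threefold steps from about 0.25 to 20 µM. The response can be U-shaped: LY2109761 can suppress remodeling near 2 µM yet induce it through MEK–ERK at 20 µM. SMAD stays silent and cells stay alive, so neither check warns you.

2. Add inhibitor 90 minutes before TGFβ so that it acts first. Match DMSO at 0.2% or less to control for solvent.

3. Include inhibitor without TGFβ, especially at the top dose. Remodeling above vehicle exposes stimulation by the drug.

4. Calculate inhibition as (T − D)/(T − C), using the signals for TGFβ (T), TGFβ plus drug (D) and vehicle (C). Confirm that T clearly exceeds C, and inspect each dose, because monotonic fits hide rebounds.

5. Select the lowest dose that suppresses remodeling and SMAD without increasing cell death or phospho-ERK relative to total ERK. If remodeling survives a high dose, lower it before claiming receptor independence.

6. Retitrate for new cells, compounds or feeding schedules, because these concentrations rest on limited evidence from one system.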